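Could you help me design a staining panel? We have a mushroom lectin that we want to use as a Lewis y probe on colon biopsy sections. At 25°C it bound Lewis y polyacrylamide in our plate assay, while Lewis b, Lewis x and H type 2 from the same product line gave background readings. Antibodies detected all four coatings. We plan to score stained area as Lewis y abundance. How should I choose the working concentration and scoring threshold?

Most people would begin by titrating the lectin on a positive section and setting a threshold above background. That gives clean images, but your score means Lewis y only if the lectin ignores the related glycans in the tissue. You have not established that yet. Spacer, core sugars, density and adsorption vary among conjugates, so a real ligand can be silent on one carrier. Antibody detection does not show that your lectin has access to it.

Settle that before using the biopsies.

1. Obtain all four glycans on both human serum albumin and polyacrylamide, with each unmodified carrier. This matters most. Flag anything sold in only one form.
2. Note the full structure, spacer and loading of each product. Prefer versions that include the precursor chain, because shortened epitopes can fail.
3. Coat the two sets together at about 10 µg/ml, confirm coating and titrate the lectin. Subtract the corresponding carrier signal and compare glycans within each set.
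4. Do this at both 25°C and 4°C, since cold incubation can reveal weak binding.
5. Test glycosyltransferase-transfected cells against empty-vector controls, ideally including cells that display the related glycans without Lewis y. Cells carry mixtures, so treat this as supporting evidence.
6. Confirm each hit by preincubating the lectin with soluble conjugate, beginning near 400 µg/ml, with a non-binding conjugate as the control.

Exclude a glycan only when both carriers fail at both temperatures, controls work and the cells raise no contradiction. A reproducible, specific signal on just one carrier counts as presentation-dependent binding, so report both results without averaging. Direct evidence for such misses is limited, and these plates will tell you whether it affects your lectin.

If Lewis y remains the only ligand, go on to titrate on control sections and set your threshold. If another glycan binds, label the score as lectin reactivity, or measure Lewis y with a validated antibody.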